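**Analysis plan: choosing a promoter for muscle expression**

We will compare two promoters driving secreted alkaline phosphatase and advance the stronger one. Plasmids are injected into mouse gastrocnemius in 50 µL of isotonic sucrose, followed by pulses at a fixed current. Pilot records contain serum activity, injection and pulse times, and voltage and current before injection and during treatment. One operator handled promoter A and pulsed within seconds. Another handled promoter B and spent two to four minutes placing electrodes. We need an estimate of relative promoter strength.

The pilot activity ratio will not be used to rank promoters, because promoter is confounded with delay. Muscle conductance recovers rapidly after sucrose injection, removing the field advantage within about five minutes. Even one minute can roughly halve expression, so equal promoters could appear very different.

1. For each pilot muscle, we will tabulate delay, calculate G = I/V and estimate relative field as G_baseline/G_pulse. Values at or below one will count as no gain. We will not divide activity by this ratio, since it is approximate and expression need not scale with field.
2. For the deciding experiment, both operators will handle both promoters in randomized order. They will use needle-mounted electrodes, arm the stimulator beforehand with about twice the baseline voltage available, and pulse immediately after injection.
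3. Muscles without a conductance drop will be reviewed for timing, placement and leakage before unblinding.
4. We will report the ratio of geometric mean activities, with a confidence interval, from this experiment alone.

Because evidence on recovery speed is sparse, we will first check conductance and expression with one plasmid at zero, one and five minutes in separate animals.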